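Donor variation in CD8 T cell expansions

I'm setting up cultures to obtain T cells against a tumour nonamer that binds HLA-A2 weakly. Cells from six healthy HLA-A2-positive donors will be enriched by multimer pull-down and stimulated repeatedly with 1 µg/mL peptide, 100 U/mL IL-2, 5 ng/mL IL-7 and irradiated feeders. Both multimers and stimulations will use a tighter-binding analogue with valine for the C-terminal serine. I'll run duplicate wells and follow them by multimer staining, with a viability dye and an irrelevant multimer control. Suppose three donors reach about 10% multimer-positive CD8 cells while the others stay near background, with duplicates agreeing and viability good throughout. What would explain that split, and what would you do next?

Let's start with what this method relies on. Multimer enrichment and peptide expansion work most dependably with stable complexes and plentiful memory cells, as with viral epitopes. Our valine supplies the stability, but healthy donors probably offer only rare naive precursors, perhaps roughly one per hundred thousand to ten million CD8 cells, further thinned by tolerance. A pull-down might therefore catch several expandable clones from one donor and none from another. Duplicates split from one enrichment share that bottleneck, so their agreement doesn't prove that a donor can never respond.

We also assume that everyone has the same HLA-A2. If we typed by antibody, some donors may carry a subtype other than the multimer's, presumably A*02:01. That could explain a failure or two, depending on ancestry, and is cheap to check.

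Then we should ask whether the analogue looks like the natural peptide. The C-terminal side chain is buried in the F pocket, so replacing serine with valine will probably preserve most of the surface that receptors see. Some clones may still discriminate, and repeated stimulation at 1 µg/mL lets low-avidity cells grow. This could limit how useful the lines are, which analogue multimers cannot reveal. It is a poor explanation for the split, though, because every donor is stimulated and stained with the same analogue.

So we would read this as real expansion in three donors, with the split most likely reflecting precursor numbers, repertoire and sampling. Next we confirm the A2 subtypes, and repeat the negative donors from more cells only if we need more lines. We sort and clone the positive cultures, titrate natural peptide against analogue in a functional assay, and test the best clones on A2-positive tumour cells with and without the antigen. Until they pass, we call them analogue-reactive rather than tumour-reactive.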